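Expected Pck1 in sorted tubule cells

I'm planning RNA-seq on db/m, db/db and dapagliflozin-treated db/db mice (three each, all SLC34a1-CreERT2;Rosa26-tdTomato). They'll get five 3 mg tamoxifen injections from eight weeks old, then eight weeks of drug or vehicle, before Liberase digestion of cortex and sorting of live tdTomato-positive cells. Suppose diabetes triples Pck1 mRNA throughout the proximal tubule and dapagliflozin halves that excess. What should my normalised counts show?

CreERT2 acts while tamoxifen is present, removing a stop cassette in cells that express Slc34a1. That change is permanent and inherited, and tdTomato is then driven from the Rosa26 locus regardless of what happens to Slc34a1 expression. Your sort therefore collects proximal tubule cells labelled at about eight weeks of age, together with their descendants.

Could diabetes or dapagliflozin cause different parts of the tubule to be labelled in each group? The drug starts after the injections, so the two db/db groups are labelled under the same conditions, and later disease cannot undo the recombination. The db/db mice are already heavier and becoming diabetic at labelling, so their efficiency could differ somewhat from that of db/m mice. However, labelling fewer cells mainly changes yield, which library normalisation handles. Distorting a threefold effect would take a large shift between segments with very different baseline Pck1. That is unlikely with repeated tamoxifen dosing and cortex from every group, and your assumed induction occurs throughout the proximal tubule.

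**Normalised Pck1 counts should be about 1 : 3 : 2 for db/m, vehicle-treated db/db and dapagliflozin-treated db/db.** Diabetes adds two units above baseline, and the drug removes one. If db/m averaged 10,000 counts, for example, you would expect roughly 30,000 and 20,000 in the other groups. The log2 fold changes would be about +1.58 for db/db versus db/m, +1.0 for treated versus db/m, and −0.58 for treated versus vehicle.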